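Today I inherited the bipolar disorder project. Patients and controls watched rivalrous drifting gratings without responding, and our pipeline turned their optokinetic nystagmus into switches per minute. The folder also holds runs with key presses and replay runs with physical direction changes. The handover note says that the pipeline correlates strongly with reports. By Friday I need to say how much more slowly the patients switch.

That correlation tells me people are ordered about right, but I need the size of a gap. These detectors can give slow switchers too many events and fast switchers too few. If mine catches three quarters of switches and adds a constant trickle of false ones, I lose a quarter of the gap. Support for that model is slim, so I need my own numbers.

I will plot pipeline rate M against key-press rate, counting only changes between exclusive percepts. The slope is my hit fraction h, and the intercept is my false alarm rate f. Replay will show whether sloppy pressing has flattened the line.

Do patients blink more or lose tracking more? I will check that and fit each group. With common errors, I divide the gap by h. With different errors, I compute (M − f)/h groupwise. My bootstrap must refit the calibration on every draw of observers.

I am tempted to shorten the smoothing filter, but evenly spread misses compress rates too. I will first see whether misses actually cluster among brief percepts.

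Friday's summary gets both raw and corrected gaps, with a warning that passive viewing may change the coefficients.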